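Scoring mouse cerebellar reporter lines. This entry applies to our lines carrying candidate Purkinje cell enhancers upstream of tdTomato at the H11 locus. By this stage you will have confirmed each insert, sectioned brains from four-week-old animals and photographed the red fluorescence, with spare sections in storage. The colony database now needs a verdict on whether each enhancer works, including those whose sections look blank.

1. Co-stain every blank line for calbindin and tdTomato. A line whose Purkinje cells are missing or altered can look blank despite a functional enhancer, even with a verified insert at H11.
2. Include an age-matched positive line. It shows normal staining, although it cannot vouch for another line's cells.
3. Enter "no detectable activity" only if the reporter-negative Purkinje layer has normal calbindin, because this shows the cells were there to test.
4. Enter "inconclusive" if calbindin is also missing, because the enhancer may have had no Purkinje cells to act in.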